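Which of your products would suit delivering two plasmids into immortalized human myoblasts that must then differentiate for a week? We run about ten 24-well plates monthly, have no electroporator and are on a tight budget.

I'm an AI assistant and don't sell products, but my pick for your budget would be linear PEI, such as PEI MAX from Polysciences, tested against a small pack of Lipofectamine 3000. PEI costs very little per well, though human myoblasts can be hard to transfect and it may reach only a minority.

Seed on collagen or Matrigel and transfect the next day at 70 to 80% confluence. Start with 0.5 µg total DNA per well and 1.5 µg PEI, combined in 50 µL serum-free medium for 15 minutes. Premix the two plasmids before adding reagent so that they tend to enter the same cells. Change the medium after 4 to 6 hours, and begin differentiation 24 to 48 hours later, once nearly confluent.

The alternatives each have their place:

- Lipofectamine 3000 is worth paying for if PEI gives too few positive cells. At 0.75 to 1.5 µL per well, your 240 wells would use about 0.2 to 0.4 mL monthly.
- jetPRIME or TransIT-LT1 is worth sampling if toxicity or poor fusion is the obstacle.
- Lentivirus is better if most cells must express both constructs, or you reuse the same pair, provided you have biosafety approval. Check selection markers first, because immortalized lines often already carry resistance genes.

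Ask suppliers for samples and run one pilot plate with 0.25 and 0.5 µg DNA, PEI to DNA mass ratios of 2, 3 and 4 to 1, the commercial reagent and untransfected wells. Use endotoxin-free DNA and two fluorescent reporters, then choose by double-positive myotubes on day 7, since the brightest condition on day 2 may fuse poorly.

Modest efficiency may well be enough, because fusion shares expression across each myotube and plasmids usually last the week once division stops. Freeze your neutralized 1 mg/mL PEI stock in small aliquots to keep batches consistent.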